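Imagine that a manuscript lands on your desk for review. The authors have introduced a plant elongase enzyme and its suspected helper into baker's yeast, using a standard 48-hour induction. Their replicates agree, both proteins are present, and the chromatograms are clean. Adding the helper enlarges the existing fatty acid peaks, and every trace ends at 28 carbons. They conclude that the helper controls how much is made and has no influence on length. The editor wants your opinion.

Would more replicates help? They would only reproduce the same conditions, and the conditions are what you should question. Twenty-eight carbons is where the host stops anyway, and a GAL1 induction can leave a capable pair sitting at that boundary. Showing that the proteins are present doesn't exclude this.

Your main request, then, is a different expression regime. Ask for GPD driving each gene from a high-copy plasmid, with 72 hours of growth on selective glucose at 30°C. Specify diploid yeast with all native elongase genes, and a second such strain for confirmation. Ask for three controls: no insert, enzyme only and helper only. Have them demonstrate sensitivity to traces of 30:0 and above, and plot length separately from yield. A longer product exclusive to the pair would overturn their claim.

Be honest that this advice comes from maize proteins, that its cause is unexplained, and that their pair may still stop at 28. Until they check, they can report increased amounts, provided they state promoter, medium, time and host and acknowledge that extension could be hidden.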